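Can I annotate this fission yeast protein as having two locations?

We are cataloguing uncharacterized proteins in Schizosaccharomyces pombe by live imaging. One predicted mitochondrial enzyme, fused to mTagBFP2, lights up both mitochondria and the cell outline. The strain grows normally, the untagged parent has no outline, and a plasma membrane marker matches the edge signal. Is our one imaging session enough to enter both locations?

Best answer: Leave the surface entry provisional. In budding yeast, mTagBFP2 can make internal organelle proteins show up at the plasma membrane, and the same construct may look normal in another session. That observation comes from one laboratory, has no known cause and was not tested in fission yeast, so you need to check whether it applies.

A misplaced fusion could pass all your controls. It would fluoresce above background and overlap the membrane marker, and the cells could still grow well. Tagging the opposite end would leave the same fluorophore in place.

Build a GFP version with an identical promoter, linker, tagged end and copy number. Image it beside the blue strain on three or more days, recording each day's fraction of outlined cells. A recurring outline with both tags supports your second location. An outline confined to mTagBFP2 should be recorded as a probable tag artifact.

The mitochondrial signal may be sound either way. Assess it separately against markers for mitochondria and any organelles you could confuse with them.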